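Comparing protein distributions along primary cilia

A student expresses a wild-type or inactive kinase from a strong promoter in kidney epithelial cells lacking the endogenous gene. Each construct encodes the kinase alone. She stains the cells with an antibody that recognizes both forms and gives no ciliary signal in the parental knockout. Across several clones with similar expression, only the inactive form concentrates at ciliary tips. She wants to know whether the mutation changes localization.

The usual approach is to compare mutant and wild type at matched expression and attribute the difference to the mutation. Its flaw appears with fluorescent fusions: a weakly self-associating tag may retain only the form that becomes locally concentrated, and every replicate clone will repeat the error. Such comparisons need repeating with an unrelated monomeric tag.

Here, however, both kinases are untagged and detected by antibody. There is no fluorescent protein to interact with the mutation, so the ordinary comparison is appropriate.

Acquire unsaturated images with identical settings, and use a basal body marker to orient each cilium. Plot intensity from base to tip, then calculate (tip − background)/(shaft − background) using the mean intensity in each region. Ratios near one indicate no enrichment. Summarize each clone separately and judge the difference between genotypes against the variation among clones.

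A consistently higher ratio supports the conclusion that the mutation causes tip accumulation at this expression level. The student can then ask whether delivery, retention or retrieval has changed.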